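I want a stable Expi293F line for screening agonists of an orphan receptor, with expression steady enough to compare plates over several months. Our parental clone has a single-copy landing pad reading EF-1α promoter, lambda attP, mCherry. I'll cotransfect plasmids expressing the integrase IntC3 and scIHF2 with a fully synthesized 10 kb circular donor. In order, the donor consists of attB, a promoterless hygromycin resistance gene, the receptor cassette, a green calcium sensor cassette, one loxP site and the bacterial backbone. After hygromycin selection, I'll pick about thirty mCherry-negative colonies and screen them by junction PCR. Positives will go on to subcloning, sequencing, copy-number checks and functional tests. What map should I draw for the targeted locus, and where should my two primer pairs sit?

Your donor is a circle with one attB, and the pad has one attP, so a single crossover should insert the entire 10 kb. Nothing is exchanged. The hygromycin gene lands behind EF-1α, while mCherry is pushed downstream and goes dark because it has lost its promoter.

It is tempting to leave the backbone off the drawing, as you would for cassette exchange. But a lone loxP has no partner, and you aren't supplying Cre. The backbone stays, which makes gradual silencing a risk over your months of screening, though it doesn't undermine the targeting.

The enzyme deserves more thought. The familiar tidy map suits serine integrases, whose products are essentially inert without a directionality factor. IntC3 is a tyrosine recombinase with relaxed cofactor requirements, so the hybrid sites may react again while it is present. Excision would remove resistance and restore mCherry, so your selection handles that. Insertion of a second donor, or a donor dimer, is harder to see because both outer junctions would look correct.

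Random insertion beside an active promoter could also give resistance, but those cells should usually stay red and fail junction PCR. Endogenous EF-1α is similarly harmless when the partner primer is donor-specific. The calcium sensor does affect primer placement, since mCherry's ends are borrowed from GFP and may match it. An internal mCherry site avoids that.

I would draw EF-1α, attR, hygromycin resistance, receptor cassette, sensor cassette, loxP, bacterial backbone, attL and promoterless mCherry, with the hybrid names assuming conventional attP orientation. Put the first pair forward in the downstream end of EF-1α and reverse in the hygromycin gene. Put the second forward in the backbone, near the end that adjoins attB in the donor, and reverse inside mCherry. I am quite confident this will describe most double-positive clones. Aim your planned copy-number assay at the donor to exclude extra copies, and follow the finalists' receptor expression over extended passage before committing to one.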